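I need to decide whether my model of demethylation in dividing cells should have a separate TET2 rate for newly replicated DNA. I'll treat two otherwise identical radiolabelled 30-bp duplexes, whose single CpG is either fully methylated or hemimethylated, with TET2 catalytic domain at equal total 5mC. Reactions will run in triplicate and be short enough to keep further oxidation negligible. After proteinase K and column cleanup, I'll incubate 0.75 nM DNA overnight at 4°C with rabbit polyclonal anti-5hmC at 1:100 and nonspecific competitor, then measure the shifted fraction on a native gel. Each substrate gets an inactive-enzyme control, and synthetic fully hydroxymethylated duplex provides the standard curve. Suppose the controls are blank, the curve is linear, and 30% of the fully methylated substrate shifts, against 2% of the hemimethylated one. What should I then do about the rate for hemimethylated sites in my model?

A fifteenfold difference in shift is a difference in oxidation only if the antibody retains both products equally well. The hemimethylated duplex can acquire just one 5hmC, opposite plain cytosine. The fully methylated duplex can acquire one opposite 5mC, or two. My standard represents only the last of these.

The blank controls rule out a shift caused by 5mC alone, and proteinase K with cleanup makes bound TET2 an unlikely explanation. The short reactions exclude loss of signal to 5fC and 5caC. Equal total 5mC means twice as many hemimethylated duplexes, each with half as many targets, so equal rates per base would give up to about a twofold difference in the fraction carrying product. That leaves roughly sevenfold to explain.

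The antibody could supply it. Besides recognising 5hmC, it has to hold the DNA throughout electrophoresis, and a bivalent polyclonal can link molecules into larger complexes. Two 5hmCs in one CpG may be too crowded for two binding arms at once, but they could still favour rebinding or form a better epitope. A lone 5hmC may let go in the gel and run as free DNA. Overnight incubation would not prevent that, and my linear curve only shows that the doubly modified duplex is counted proportionally.

Could equal rates really give these numbers? If TET2 independently oxidised 55% of the 5mC in each substrate, about 30% of the fully methylated duplexes would carry two marks. With singly marked duplexes shifting only a few percent of the time, I would see close to 30% and 2%. If TET2 tends to oxidise both strands in one encounter, even less conversion would do. A real preference remains possible, but I am confident that this readout cannot distinguish it from no preference at all. Building it in would risk wrongly suppressing oxidation after every round of replication.

I'll keep one rate per 5mC for now, marked as untested, and measure 5hmC and remaining 5mC in both reactions by nucleoside mass spectrometry over a short time course. Digestion removes any influence of the opposite strand on detection. Hemimethylated sites get their own rate only if those initial rates differ.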